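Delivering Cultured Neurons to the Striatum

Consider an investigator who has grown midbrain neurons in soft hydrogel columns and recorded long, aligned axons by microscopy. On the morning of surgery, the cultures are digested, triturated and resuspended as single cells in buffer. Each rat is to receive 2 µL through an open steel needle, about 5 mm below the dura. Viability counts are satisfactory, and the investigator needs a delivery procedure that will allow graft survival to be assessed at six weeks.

The choice of procedure depends on what is in the needle. When it holds a soft, preorganised graft, brain tissue entering the tip during descent can compress that graft against the plunger and destroy its arrangement. Such grafts call for a sealed, slit sheath that is torn open at depth.

Here the neurons were grown in columns but are delivered as a suspension. No axon tract or ordered cell body zone remains to be compacted, so ordinary injection through the open needle is appropriate. A sheath would widen the wound without preserving any structure.

Mix the cells gently just before loading, and draw them up without bubbles. Open the dura, lower the needle slowly to the target, and infuse the dose over several minutes. Leave the needle in place for a few minutes more to limit reflux, then withdraw it gradually. Recount viability in the leftover suspension at the end of the session, since later animals may have received fewer living cells. At six weeks, estimate survival from regularly spaced sections stained for a graft marker.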